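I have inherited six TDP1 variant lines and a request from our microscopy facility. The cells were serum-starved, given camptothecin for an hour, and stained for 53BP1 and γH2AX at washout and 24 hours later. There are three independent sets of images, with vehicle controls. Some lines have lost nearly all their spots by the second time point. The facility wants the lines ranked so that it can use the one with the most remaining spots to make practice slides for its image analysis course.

My first thought is to ask what the ranking will be taken to mean. If it were a ranking of repair, I would need neutral comets on all six lines, because some variants can shed both markers while their breaks persist. But the facility wants slides with spots on them. The foci are themselves the quantity of interest, and a line with hidden breaks and no foci would simply make a poor slide. Ordinary counting answers the question, so I will work with the images I have.

First, I will confirm that exposure settings match within each set, and hide the line names so that my expectations cannot affect the scoring.

Second, I will outline nuclei using the DNA stain. I will leave out those cut by the image edge, and keep a separate tally of fragmented or uniformly bright ones, which students could not count.

Third, I will choose size and intensity thresholds for each channel, check them by eye on a few treated and vehicle fields, and hold them fixed across the lines. This deserves the most care, since a drifting threshold could easily reorder the list.

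Fourth, I will calculate mean foci per nucleus for each line, time and experiment, and subtract the matching vehicle mean. That tells me how clearly a treated slide will differ from its control.

Fifth, I will rank the lines by the average 24-hour excess, plotting the three experiments individually. If the leaders are indistinguishable, I will call them tied and recommend whichever has the better-separated spots and healthier nuclei.

Finally, I will send the facility the table, some representative fields and the staining conditions. I will label the column "Excess foci per nucleus at 24 hours," which is exactly what I measured and what they need to choose a line.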